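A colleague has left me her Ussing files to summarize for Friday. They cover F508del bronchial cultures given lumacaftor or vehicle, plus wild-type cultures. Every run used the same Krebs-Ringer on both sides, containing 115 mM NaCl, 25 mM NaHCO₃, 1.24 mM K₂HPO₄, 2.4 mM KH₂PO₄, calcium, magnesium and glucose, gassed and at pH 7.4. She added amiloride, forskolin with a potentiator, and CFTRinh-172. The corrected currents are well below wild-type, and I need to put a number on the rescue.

I should analyze these recordings as usual and report the partial rescue as measured. Corrected F508del current reads low relative to wild-type when the bath lacks phosphate, or lacks the apical sodium that phosphate needs to act. Her solution supplied about 3.6 mM phosphate and ample sodium on both sides, so that concern does not apply and gives me no reason to repeat anything. I will take each CFTRinh-172-sensitive current as I, calculate 100 × I(corrected)/I(wild-type), and put the vehicle value and buffer recipe alongside it.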